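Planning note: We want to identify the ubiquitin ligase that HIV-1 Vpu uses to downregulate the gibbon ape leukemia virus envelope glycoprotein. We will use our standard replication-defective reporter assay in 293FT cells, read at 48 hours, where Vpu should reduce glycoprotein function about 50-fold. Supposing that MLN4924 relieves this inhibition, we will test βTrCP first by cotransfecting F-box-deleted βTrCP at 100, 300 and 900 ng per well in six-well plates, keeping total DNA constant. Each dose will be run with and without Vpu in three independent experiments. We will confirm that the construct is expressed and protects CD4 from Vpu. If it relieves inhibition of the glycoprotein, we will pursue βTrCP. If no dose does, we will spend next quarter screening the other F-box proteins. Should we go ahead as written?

Testing βTrCP first makes sense, because Vpu recruits it directly. The question is whether a negative result would justify a quarter spent elsewhere.

Several possible problems are already covered. Constant DNA controls for transfection load, and the arms without Vpu reveal effects of the construct on the reporter or glycoprotein. Redundancy between βTrCP1 and βTrCP2 should not defeat this construct, since occupying their shared site on Vpu competes with both.

The weak point is treating CD4 protection as proof that the block is sufficient for the glycoprotein. A dominant negative leaves some endogenous ligase working, and the two targets may need very different amounts of it. A 50-fold effect suggests that the glycoprotein could be highly sensitive to Vpu, so residual activity might keep it suppressed while CD4 visibly recovers. CD4 abundance and glycoprotein function also need not respond proportionally. Your expression and CD4 controls could therefore both succeed alongside a false negative, and nothing establishes that 900 ng is saturating.

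Relief by MLN4924 would not resolve this. It can block cullin–RING ligases more completely than a competitor does, and it implicates that whole family rather than F-box proteins specifically.

So run the titration, but change the decision rule. If it rescues, pursue βTrCP. If it does not, remove both paralogs, BTRC and FBXW11, together by acute CRISPR knockout or knockdown, verify their loss, and repeat the assay with and without Vpu. Start the wider screen only if substantial inhibition survives that loss and is still relieved by MLN4924.

I think βTrCP is likely to be the adaptor you are looking for, although I am much less sure that the dominant negative alone will reveal it.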